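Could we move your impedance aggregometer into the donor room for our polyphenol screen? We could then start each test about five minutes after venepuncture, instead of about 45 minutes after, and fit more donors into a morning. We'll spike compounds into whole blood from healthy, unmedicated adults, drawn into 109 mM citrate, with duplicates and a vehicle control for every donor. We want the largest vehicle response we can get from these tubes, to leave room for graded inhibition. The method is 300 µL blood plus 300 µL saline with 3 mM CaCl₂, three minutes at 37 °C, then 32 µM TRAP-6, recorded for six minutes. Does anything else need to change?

Moving the instrument changes the age of the blood as well as its location. Platelet responses are unsettled just after venepuncture, and whole blood for impedance aggregometry is normally rested for about 30 minutes at room temperature. Your present 45-minute delay supplies that rest incidentally. Starting at five minutes would remove it, and the three-minute warming step is not an equivalent.

Suppose the early tests gave smaller curves, looking like the inhibition you hope to find. Medication is an unlikely cause in these donors, the added calcium partly offsets the citrate, and 32 µM TRAP-6 is a strong stimulus that does not depend on thrombin generation. The dilution, temperature and recording time are conventional too. The remaining explanation would be freshly drawn platelets that are temporarily less responsive, plausibly through collection-related desensitisation or lingering effects of endothelial inhibitors. Vehicle controls would reveal the low response but could not restore the lost range. If responsiveness were recovering between runs, a compound tested before its vehicle could also appear inhibitory, and simultaneous duplicates would agree while sharing that error.

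Suppose instead that the early curves looked large and convincing. Strong TRAP-6 stimulation may overcome much of the early deficit in some donors, but a good curve would not show that the response had reached its maximum or stopped drifting. The argument for speed is that platelets deteriorate in stored blood, yet that is mainly a concern over hours, so there is little to gain by testing at five minutes. The size of the early penalty is uncertain, but accepting it works against your aim of the largest vehicle response.

We can move the aggregometer, provided the schedule keeps a fixed rest. Leave each tube capped and undisturbed at room temperature for 30 to 45 minutes, using the same interval for every donor, and stagger the draws so that one sample rests while another runs. Keep the assay itself as written.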